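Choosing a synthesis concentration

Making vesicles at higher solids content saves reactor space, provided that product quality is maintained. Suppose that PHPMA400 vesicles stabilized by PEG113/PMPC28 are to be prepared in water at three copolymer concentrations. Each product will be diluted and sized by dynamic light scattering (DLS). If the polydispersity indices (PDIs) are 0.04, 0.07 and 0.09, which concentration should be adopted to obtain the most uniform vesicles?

These readings cannot decide the matter. In this system, spheres mixed with vesicles can give a PDI just as low as that of uniform vesicles. PDI does separate relatively narrow from broad batches of pure PEG113/PMPC28 vesicles, but DLS does not identify shape, so it cannot show that a product is pure. The comparison takes five steps.

First, dilute each product with deionized water, starting at 0.1% w/w, and record its DLS diameter and PDI as screening values.

Second, assign morphology by transmission electron microscopy (TEM), viewing several fields per product. Flag every mixture. This is the step that prevents a blend of shapes from being selected as the best vesicle sample. Do not describe a product as narrow if its shapes are mixed or its sizes vary widely.

Third, record small-angle X-ray scattering (SAXS), starting at 1.0% w/w. Inspect the curves for multiple fringes, which accompany narrow distributions. Adequate data may require a synchrotron.

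Fourth, fit a vesicle model. One workable approach gives the radius and membrane thickness Gaussian distributions, sets the structure factor to 1, fixes the radii of gyration of the stabilizers and omits smeared points near the beamstop. Keep flagged mixtures out of the ranking, since a vesicle-only model may inflate their spread.

Fifth, calculate the relative spread as 100 × σ/R, where R is the mean radius to the middle of the membrane and σ is its standard deviation. A value around 15% is relatively narrow, and one around 30% is broad. Together with TEM, this measurement distinguishes even products whose PDIs are identical.

Adopt the concentration that gives only vesicles by TEM and the smallest radius spread by SAXS, even if its PDI is the highest of the three.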